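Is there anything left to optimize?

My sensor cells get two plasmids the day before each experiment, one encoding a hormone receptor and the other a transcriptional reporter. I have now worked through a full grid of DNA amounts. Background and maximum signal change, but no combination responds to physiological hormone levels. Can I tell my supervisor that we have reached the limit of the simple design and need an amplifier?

Your grid cannot show that, because every condition was transient. Titration shifts mean expression while copy number still varies widely between cells, and that variation is the suspected reason transient EC50 values can run more than a hundredfold high.

Put the receptor, and preferably the reporter, into the genome using selectable transposons. After roughly ten days of selection, run a full dose series on the surviving pool alongside your best transient condition. How much you gain has to be measured, as the evidence is limited. Propose an amplifier only if stable cells also miss physiological levels.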